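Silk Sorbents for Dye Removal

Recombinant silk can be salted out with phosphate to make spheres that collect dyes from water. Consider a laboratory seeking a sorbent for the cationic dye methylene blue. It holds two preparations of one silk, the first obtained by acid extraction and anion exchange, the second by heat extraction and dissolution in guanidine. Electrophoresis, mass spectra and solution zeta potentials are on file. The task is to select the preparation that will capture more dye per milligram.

The selection must rest on assembled spheres, because solution charge can rank the preparations backward. An acid-extracted stock may be the less negative protein and still yield porous spheres with roughly double the negative zeta potential. Extra beta-sheet in the stock may alter packing and the residues exposed, although nonprotein contaminants could also be responsible. Support for this behavior is limited to one silk, and its extension to dye capture needs testing.

Prepare both sorbents together, using one volume of silk per ten volumes of 2 M potassium phosphate at pH 8. Determine sphere zeta potential in 10 mM NaCl and examine the surfaces by electron microscopy. Leave 1 mg of spheres overnight in 1 ml of 25 µg/ml dye, then calculate:

Uptake = (initial concentration − supernatant concentration) × volume / sphere mass.

A parallel assay with net-neutral rhodamine B helps distinguish attraction by charge from additional surface area.

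Where the acid stock performs better, use it unchanged. Precipitating it and redissolving it in guanidine thiocyanate gives smaller, smoother spheres, whose charge and uptake must be measured afresh.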